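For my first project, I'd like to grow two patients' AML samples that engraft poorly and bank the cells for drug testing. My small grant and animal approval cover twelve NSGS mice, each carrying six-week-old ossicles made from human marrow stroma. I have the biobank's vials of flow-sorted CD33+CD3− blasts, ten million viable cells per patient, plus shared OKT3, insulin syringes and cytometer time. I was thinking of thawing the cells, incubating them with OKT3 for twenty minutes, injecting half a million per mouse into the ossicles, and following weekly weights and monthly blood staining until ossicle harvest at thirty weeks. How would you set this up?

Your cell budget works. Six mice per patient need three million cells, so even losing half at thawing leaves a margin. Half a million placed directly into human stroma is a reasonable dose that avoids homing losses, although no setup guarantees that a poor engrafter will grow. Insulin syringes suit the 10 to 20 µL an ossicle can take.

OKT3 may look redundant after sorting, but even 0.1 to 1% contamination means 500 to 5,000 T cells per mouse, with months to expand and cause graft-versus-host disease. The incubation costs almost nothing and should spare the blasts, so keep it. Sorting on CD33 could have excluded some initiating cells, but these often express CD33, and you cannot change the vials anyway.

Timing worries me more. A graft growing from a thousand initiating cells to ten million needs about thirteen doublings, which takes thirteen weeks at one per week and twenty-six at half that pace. Is there anything in these particular samples that calls for a different schedule? They engraft poorly, so the slower course is plausible and they may need the full period. The obvious threat to such a long experiment is T-cell expansion, but your cells are already sorted as CD3-negative. OKT3 is only a backup for stray cells, so there is no good reason to change the route or deplete again. Weekly weights and your approved welfare endpoints already provide for an animal that needs harvesting early.

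Go ahead with six mice per patient, your OKT3 incubation and half a million viable blasts per mouse into the ossicles. Laboratories report mixed results on delivery route, so follow your own engraftment by including CD3 with human CD45 and CD33 in the monthly stain. Carry healthy mice to thirty weeks even if their blood stays negative, since a graft can remain local. Freeze each harvest separately, and confirm a known patient mutation before drug testing.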